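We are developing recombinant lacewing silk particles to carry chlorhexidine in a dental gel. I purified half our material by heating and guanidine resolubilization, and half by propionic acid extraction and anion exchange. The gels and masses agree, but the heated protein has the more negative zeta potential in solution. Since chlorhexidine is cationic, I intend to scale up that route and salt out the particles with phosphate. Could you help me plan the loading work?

Keep both routes until you have compared their particles. The drug meets whatever surface assembly leaves exposed, and the charge ranking can flip along the way. Acid-extracted silk that skips guanidine can be less negative in solution yet give spheres about twice as negative. The evidence is preliminary and concerns one silk with doxorubicin, so check your own pairing.

1. Compare the stocks by circular dichroism, both at about 1 mg/ml. Matching masses do not establish matching folds.
2. At equal protein concentrations, add one volume of each to ten of 2 M potassium phosphate, pH 8.
3. Wash the particles thoroughly, measure zeta potential in 10 mM NaCl, and look for pores by electron microscopy.
4. Incubate 1 mg overnight in 1 ml of 25 µg/ml chlorhexidine, with a neutral compound in parallel. Loading is the fall in concentration times volume, divided by particle mass.

An advantage seen only with chlorhexidine points toward electrostatics. If the acid route wins, scale it up without adding guanidine, and test release in your gel separately.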